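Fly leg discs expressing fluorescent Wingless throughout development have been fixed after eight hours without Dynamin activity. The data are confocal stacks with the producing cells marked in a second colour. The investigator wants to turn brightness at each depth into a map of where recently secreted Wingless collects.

Start with what contributes to a pixel. At depth z and time t after the block,

I(z,t) = B(z) + O(z,t) + N(z,t),

where B is background, O is protein made before the block, and N is protein made since.

Subtracting background leaves O + N. Subtracting a pre-block image leaves N + O(z,t) − O(z,0), which still fails because old protein can move or decay. The larger total dose may also change where new protein settles.

The distinction matters for Hedgehog in wing discs. Blocking after constitutive expression gives basal membrane accumulation, whereas simultaneous induction gives apically biased puncta without that buildup.

To isolate N, therefore, make O zero:

1. Hold expression off with Gal80ts at 18°C in shibire-ts larvae, supplying wild-type Dynamin in producing cells.
2. Shift to 32°C, starting expression and the block together.
3. Estimate B from uninduced discs, checking them for leakage.
4. Since N could peak anywhere, image the full depth, including the lumen, every 0.5 µm.

Now N ≈ I − B. Hedgehog's apical bias is qualitative and may not hold for Wingless, so compare induced, constitutive and unblocked discs directly.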